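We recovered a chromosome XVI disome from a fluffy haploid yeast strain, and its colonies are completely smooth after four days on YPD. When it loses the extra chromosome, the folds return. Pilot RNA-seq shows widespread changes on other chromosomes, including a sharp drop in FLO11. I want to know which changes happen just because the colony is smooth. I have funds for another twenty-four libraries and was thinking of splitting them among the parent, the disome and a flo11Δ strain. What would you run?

Spend some of those libraries on cis3Δ, which can make colonies smooth while leaving FLO11 largely expressed. This choice matters more than extra replication. Deleting FLO11 changes many genes, including its regulators TEC1 and MGA1, whereas lost structure may change very few. Since your disome represses FLO11, it could closely resemble flo11Δ without smoothness being responsible.

1. Make two independent isolates each of cis3Δ and flo11Δ in the euploid parent. The first deletion is your candidate shape control, and the second probes Flo11 loss. If cis3Δ keeps its folds, test other structural genes.
2. Grow these four isolates with the parent and disome, and sequence four biological replicates of each. Confirm that the disome has kept its extra chromosome.
3. Normalize without chromosome XVI and calculate log2 fold changes against the parent. In the disome, subtract one from the values for chromosome XVI genes.
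4. Check that cis3Δ retains most of the parental FLO11 level. A dip of about a third is tolerable. Its usefulness is established in just one background on rich medium, so do not skip this.
5. Use the quietest of the equally smooth mutants to estimate the shape effect. Anything caused by smoothness should show up there too, although that mutant may add side effects of its own.
6. Plot each deletion's fold changes against the disome's, and see how far the disome's strongest responders move in each. The two genome-wide correlations may be nearly identical despite very different magnitudes.
7. Call changes of similar size in all smooth strains candidate morphology effects. Describe those shared only by the disome and flo11Δ as consistent with reduced Flo11, remembering that some may be regulators that help cause smoothness. Changes exclusive to the disome point to other effects of the extra chromosome.

Photograph the colony edges, since the deletions may stay irregular there and match the disome imperfectly. Bulk RNA can also miss responses confined to one region. Finally, signaling by Flo11 is only inferred, so restore FLO11 expression in the disome to test whether its repression drives the shared changes.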